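Half an hour of recording would persuade me that horse neutrophils respond weakly to chemical stimulation. In fact, the light that reports their oxidative burst is still climbing, and peaks near 55 minutes. The reason it comes so much later than in several other mammals is unknown.

I could misjudge a mutant bacteria-dissolving enzyme just as easily. It may sit apparently idle long after the normal version has cleared its suspension, yet kill about as well by three hours. Both mistakes come from leaving when a faster relative would have finished.

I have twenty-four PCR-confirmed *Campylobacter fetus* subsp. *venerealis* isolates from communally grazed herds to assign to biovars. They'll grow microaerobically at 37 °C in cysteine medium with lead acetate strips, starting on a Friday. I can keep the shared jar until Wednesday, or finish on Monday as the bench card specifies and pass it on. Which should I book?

I'm choosing when to stop watching samples of unknown speed, and whatever hasn't responded by then will go down as unable to. Monday is my half-hour recording, and a slow H₂S producer is my idle-looking enzyme. The error would run one way, turning intermedius into venerealis. The resemblance is only one of timing, so the size has to come from what is known about this assay.

About a fifth of intermedius isolates are still negative at 72 hours, so white strips on Monday won't establish biovar venerealis. Five days recovers most, and I'll book through Wednesday, reading on both days with an uninoculated control in the sealed jar. Because waiting doesn't catch them all, Wednesday's negatives will go to L-cysteine transporter PCR, where I'll look for 714 bp for intermedius or 310 bp for venerealis.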